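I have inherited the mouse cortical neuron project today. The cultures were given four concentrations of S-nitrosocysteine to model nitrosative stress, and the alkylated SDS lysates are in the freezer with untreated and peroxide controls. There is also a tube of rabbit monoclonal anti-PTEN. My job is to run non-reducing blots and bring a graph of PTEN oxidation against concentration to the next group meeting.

My instinct is to divide the lower band by both bands together, but that only works if the antibody sees them equally. With S-nitrosocysteine, oxidized PTEN can go nearly undetected, so I could call heavily oxidized neurons barely affected. The peroxide lane won't settle this, since peroxide may make a different product.

So I need to measure how much reduced PTEN disappears. I'll divide that band by the lane's total-protein stain, call it R, and graph 100 × (1 − R_dose/R_untreated). Summed PTEN is no use for loading, because it could shrink too.

How will I know the protein is still there? I'll clear the excess alkylator and give thirds of each lysate vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C in darkness. Then I'll quench in non-reducing buffer with 100 mM maleimide and run them together. DTT should bring every dose to the same level. If ascorbate restores nothing, yet works on a known S-nitrosothiol, that favors a disulfide. I don't know whether this effect extends to neurons or my antibody, so those lanes matter.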